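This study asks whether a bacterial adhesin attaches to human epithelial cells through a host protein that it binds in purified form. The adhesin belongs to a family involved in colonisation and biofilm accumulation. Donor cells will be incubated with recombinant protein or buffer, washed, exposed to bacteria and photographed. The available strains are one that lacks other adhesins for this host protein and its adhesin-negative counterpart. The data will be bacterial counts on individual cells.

Primary comparison. We will compare buffer with a different adhesin's domain that binds the same ligand. The test adhesin's own domain will be secondary because, if it self-associates, it could mask the ligand while recruiting bacteria, even without added zinc. A related nonbinding domain will control for specificity. All proteins will be equimolar, starting at 6 µM.

Outcomes. Samples from at least three donors will each be divided across all treatments. A blinded reader will score ten or more cells per condition. For every donor, we will report relative adherence (100 × treated mean / buffer mean) beside the clumped fraction (bacteria in clumps / all bacteria counted). The adhesin-negative strain will define background.

Decision rules. Inhibition by the alternative domain, with none by the nonbinding domain, will support shared ligands. Unchanged adherence with new clumps will not count as evidence against the ligand. Unchanged adherence without clumps will prompt an activity check and titration.

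Limitations. Evidence for bridging is thin, so we will claim it only if immobilised domain selectively captures adhesin-positive bacteria. A blocker with several ligands cannot identify which one is used.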